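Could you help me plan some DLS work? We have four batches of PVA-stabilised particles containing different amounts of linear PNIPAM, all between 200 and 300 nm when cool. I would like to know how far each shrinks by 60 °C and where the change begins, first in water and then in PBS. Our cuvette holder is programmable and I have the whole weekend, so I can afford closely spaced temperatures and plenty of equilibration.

Spend the first session on rapid heating. Linear PNIPAM particles reach a hot size that depends on their speed through the transition, and extra equilibration in water does not cancel that dependence. A weekend of tiny increments could make all four batches look inert, even one capable of halving its diameter.

Begin in water, with every batch at the same concentration. Collect five measurements at 25 °C, spaced by about 10 seconds. View them by volume, since intensity plots can conceal free polymer at 10–25 nm.

Next, drive the sample directly to 60 °C, aiming for at least 10 °C/min. Use the same rate for every batch and note what the liquid achieves. Give it about 30 seconds, or longer if still drifting, and collect five more measurements. Return to 25 °C, verify that the starting distribution reappears, and do three to five cycles. Calculate shrinkage as 100×(1 − hot diameter/cold diameter). Some PVA-poor batches may barely respond even then.

Find the onset independently, using 1 °C intervals across 30–36 °C followed by 38, 40 and 60 °C. A bigger final diameter is normal here. Divide each interval by its combined ramp, hold and measurement time to get the effective rate.

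Where the programmes disagree, add continuous ramps spanning 0.1 °C/min to your top speed, starting each from 25 °C. Fit hot diameter = a − b·log₁₀(rate) for each batch, checking the fit because its generality is uncertain.

Finally, repeat the jumps in PBS with water controls, and measure promptly. Hot PNIPAM can aggregate in salt for hours and may redissolve only after prolonged cold storage. This is untested for PVA-stabilised blends, so watch for rising sizes. Label every result with heating rate, weighting, medium and time since heating.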